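An E. coli cell needs only a few hundred molecules of biotin. Consequently, a biotin-making enzyme stripped of its catalytic serine can still support growth when overproduced. Many feeble copies meet the tiny demand, and an important residue looks dispensable.

Irradiated soil can likewise harbour a few resistant bacteria. Given water and time, they may multiply until they inflate colony counts attributed to a strain added by the experimenter. In both cases something survives a supposedly final treatment, and the conditions of the test enlarge it.

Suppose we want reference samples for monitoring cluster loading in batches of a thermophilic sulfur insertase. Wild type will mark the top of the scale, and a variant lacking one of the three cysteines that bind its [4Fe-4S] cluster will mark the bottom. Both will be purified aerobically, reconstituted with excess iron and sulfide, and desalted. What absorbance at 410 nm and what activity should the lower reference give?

Again an incomplete injury is followed by conditions that favour whatever is left. The missing cysteine corresponds to the missing serine or the radiation dose. Excess iron and sulfide take the place of overproduction or rewetting, probably by filling a site that binds poorly. The lower reference will read high, and partly loaded batches could be rejected as empty. The analogies cannot say how high, because that is particular to the enzyme, and many other iron-sulfur enzymes are inactivated by one substitution.

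For this insertase, on limited evidence, expect a spectrum nearly overlapping wild type and about two-thirds of the activity. The defect shows best before reconstitution, when cluster absorbance is roughly half normal, so scan at both stages. Make the doubles and the triple to confirm that losses accumulate. For the bottom of the scale, use the triple, checked for folding and identically reconstituted and desalted, so that it also accounts for nonspecific absorbance.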